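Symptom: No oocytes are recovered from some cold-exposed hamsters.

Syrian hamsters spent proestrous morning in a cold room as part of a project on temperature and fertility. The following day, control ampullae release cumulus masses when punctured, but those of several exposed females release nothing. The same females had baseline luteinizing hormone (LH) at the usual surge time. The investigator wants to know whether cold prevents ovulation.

Most people would first rerun the LH samples and, if they were still low, declare ovulation blocked. However, neither those samples nor an empty ampulla can exclude an earlier ovulation whose oocytes have already traveled onward. Instead, dissect each oviduct all the way to the uterus under a microscope, logging the location and count of its oocytes. Finding them downstream points to early release. Ovulation counts as undetected only after both sides prove empty throughout, and it could still have been delayed. This precaution rests on sparse mouse evidence, so let your dissections establish whether hamsters behave similarly.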